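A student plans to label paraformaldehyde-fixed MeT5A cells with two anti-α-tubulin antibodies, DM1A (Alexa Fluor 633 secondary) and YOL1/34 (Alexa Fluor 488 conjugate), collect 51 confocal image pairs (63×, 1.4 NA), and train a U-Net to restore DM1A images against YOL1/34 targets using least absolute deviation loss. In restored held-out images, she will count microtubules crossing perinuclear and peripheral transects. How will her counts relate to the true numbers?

Let's follow a microtubule through the preparation. Paraformaldehyde crosslinks slowly, so microtubules can break or shorten before they are secured, especially if the wash or fixative is cool. Permeabilisation then washes out the released tubulin. We may bridge small staining gaps computationally, but a lost segment is missing from both channels, so the target cannot teach its recovery. This matters most at dynamic peripheral ends.

Next we add the antibodies. They bind nearby regions of α-tubulin and may compete, and an anti-mouse secondary can recognise rat YOL1/34 unless cross-adsorbed. With so many tubulins per micrometre, we expect this to alter brightness more than counts. Still, least absolute deviation loss predicts a median, so faint, uncertain filaments can fade into background.

Now we mount and image. A hardening mountant can flatten the cell, but the larger limit is optical. Microtubules are 25 nm wide, while we resolve roughly 200–250 nm laterally and 600 nm axially. Two filaments 100 nm apart make one line in both input and target, and the network is rewarded for reproducing that line. With random spacing, we would lose roughly a tenth at one filament per two micrometres, and roughly half at three per micrometre.

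We therefore expect cleaner images but counts below the true numbers, substantially so around the crowded nucleus and less so in a well-preserved periphery. That also flattens the real regional difference. She should report resolvable tracks, use warm glutaraldehyde-containing fixative in a stabilising buffer, and calibrate against super-resolution or expansion microscopy if she needs absolute numbers.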